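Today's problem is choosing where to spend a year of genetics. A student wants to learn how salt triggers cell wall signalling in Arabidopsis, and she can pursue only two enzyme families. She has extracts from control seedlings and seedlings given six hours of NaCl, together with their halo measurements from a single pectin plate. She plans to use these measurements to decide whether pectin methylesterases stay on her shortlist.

She could discard a good candidate this way. Her plate measures what the extracted enzymes can do under identical conditions. Salt, however, appears to make existing enzyme work faster without increasing its amount, and the ionic conditions responsible were lost during extraction. Equal halos cannot justify dropping the family.

Before choosing, she should make three or more independent extracts using 500 mM KCl in place of NaCl. Each goes onto both a plain gel and a gel containing an extra 100 mM NaCl, with protein and buffer volumes matched and boiled controls alongside. A larger halo from the same extract on the salted gel reveals direct stimulation.

She should also ask whether pectin changes in living seedlings. She can treat them for 24 hours, blot equal amounts of wall sugar, and detect de-esterified pectin with 2F4 and LM18. The inhibitor EGCG, given with the salt, should reduce any rise over untreated controls.

If gels and walls agree, the family stays. These assays cannot pick an isoform or prove a role in signalling, so those become her genetic questions.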